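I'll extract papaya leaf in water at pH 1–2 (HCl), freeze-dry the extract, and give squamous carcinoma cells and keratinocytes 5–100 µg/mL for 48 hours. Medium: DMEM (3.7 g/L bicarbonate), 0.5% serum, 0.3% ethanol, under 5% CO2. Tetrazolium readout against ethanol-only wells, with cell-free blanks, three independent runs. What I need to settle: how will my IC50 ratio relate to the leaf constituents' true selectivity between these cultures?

My first question is how much acid could reach the cells, since the two cultures might tolerate it differently. Freeze-drying removes much of the free HCl, although some stays as hydrochloride salts or trapped acid. Even if the entire top dose of 100 µg/mL were HCl, it would be about 2.7 mM, against 44 mM bicarbonate. With CO2 held constant, that lowers pH by roughly 0.03 units, and the real shift will be smaller. This medium sits at roughly pH 7.6 under 5% CO2, so I'd need more than ten times that impossible maximum to make it meaningfully acidic. Residual salt also adds weight to the powder, but that scales both IC50s equally and cancels in the ratio.

Next I'd consider the readout, because leaf pigments can absorb light and phenolics can reduce tetrazolium directly. Cell-free blanks containing each extract concentration account for that. The ethanol is matched in the controls, and both cultures share the same low-serum medium, so neither gets extra protection from protein binding.

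I therefore expect the ratio to be a fair estimate of the extracted constituents' selectivity between these cultures, with no appreciable inflation from leftover acid. Provided both curves cross 50% within 5–100 µg/mL, I'd divide the keratinocyte IC50 by the carcinoma IC50 and read a value clearly above one as preferential loss of viable carcinoma cell signal over 48 hours, whether through killing or slowed growth. If the keratinocytes never reach 50% inhibition, I'd report the ratio as a lower bound.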